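Incision assays are meant to reveal which DNA lesions the repair enzyme APE1 can cut. In standard buffer, sites missing a base are cut readily, while those carrying a peptide look resistant. With less magnesium and slight acidity, they too are slowly cut.

Likewise, some eggplant genotypes yield only unorganised tissue when their anthers are cultured on standard medium, yet form embryos on a different one. Neither preference is explained, but in both cases one recipe hides a real ability.

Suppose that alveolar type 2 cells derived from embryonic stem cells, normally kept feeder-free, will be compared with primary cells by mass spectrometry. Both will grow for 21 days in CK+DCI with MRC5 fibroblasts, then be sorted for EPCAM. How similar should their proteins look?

Again, one candidate's recipe is serving for both, and the other risks being underrated. Coculture corresponds to the standard buffer, and the derived cells to the apparently resistant lesion. Suspect a misleadingly poor match. Their iPSC-derived counterparts lose SFTPC within a week with MRC5, and some enter a KRT17-positive transitional state, although this may not carry over to an embryonic line.

Test it with a week's culture with and without MRC5, staining for proSFTPC and KRT17. Take the benchmark from feeder-free derived cells, keeping fibroblasts for the primary cells. Plate these about 7 and 21 days before a common harvest, respectively, adjusting the dates until confluence is similar.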